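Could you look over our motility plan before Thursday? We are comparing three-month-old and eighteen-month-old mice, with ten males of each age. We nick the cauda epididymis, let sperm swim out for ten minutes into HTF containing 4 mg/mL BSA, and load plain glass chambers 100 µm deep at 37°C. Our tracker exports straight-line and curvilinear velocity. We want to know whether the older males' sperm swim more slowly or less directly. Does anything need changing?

Your plain glass chambers are suitable. Glass becomes a problem with ejaculated mouse sperm, including those recovered from the uterus, which often stick by their heads despite BSA and drag down the measured velocity. Those samples need a validated nonadhesive coating. Yours come directly from the epididymis and have never met the accessory gland secretions that probably cause the stickiness. In albumin-containing medium, the great majority should swim freely.

Go ahead as follows.

1. Keep the ten-minute swim-out and the delay before filming identical for all males, and alternate young and old animals.
2. Dilute each sample in the same warm BSA medium until paths seldom cross.
3. Record several fields at 37°C with fixed camera and tracking settings, and play back a few as your ordinary quality check.
4. Calculate each track's linearity by dividing straight-line velocity by curvilinear velocity.
5. Average the velocities and linearity within each male, then compare the ages with ten values per group.

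There is no reason to add a coating step before Thursday.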